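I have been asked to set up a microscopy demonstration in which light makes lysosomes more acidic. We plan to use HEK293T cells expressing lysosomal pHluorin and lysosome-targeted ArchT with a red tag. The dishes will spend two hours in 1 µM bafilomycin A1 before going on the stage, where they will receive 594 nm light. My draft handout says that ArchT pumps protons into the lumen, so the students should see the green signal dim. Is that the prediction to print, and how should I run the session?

My prediction comes straight from the direction of transport, so I should recall where that reasoning fails. It fails for lysosome-targeted ChR2 in HEK293T cells whose V-ATPase is running. A proton-conducting channel ought to let acid escape, yet 488 nm light lowers the pH within minutes, an effect that bafilomycin abolishes. If my job were to raise pH in uninhibited cells, I would choose NpHR3.0 at 594 nm.

These dishes, however, contain ArchT and will have had two hours in 1 µM bafilomycin. Under exactly those conditions, activating ArchT lowers lysosomal pH within about a minute. The simple prediction is right, whatever lies behind the behaviour of ChR2, and I have no reason to change the construct.

Here is how I will run it.

1. I will prepare ArchT dishes and tag-only dishes, both expressing lysosomal pHluorin.
2. I will give both the same two hours in 1 µM bafilomycin, staggering the additions so that each dish is due when the microscope is free. The drug will stay in the imaging medium.
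3. I will record a short baseline at 488 nm. With the V-ATPase blocked, the lysosomes will have lost acidity, so pHluorin should start out bright.
4. I will apply 594 nm light for three minutes and continue imaging at 488 nm, using the same settings for every dish.
5. The students will subtract background, divide each trace by its starting value, and plot the two groups together.

Because pHluorin dims as pH falls, the ArchT traces should drop below the tag-only traces within roughly the first minute. The tag-only dishes will account for bleaching and for any drift caused by the drug.

The handout describes bafilomycin-treated cells, so it makes no claim about ArchT in untreated lysosomes, where its effect on pH is unsettled. I will print the prediction as drafted and book the microscope.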